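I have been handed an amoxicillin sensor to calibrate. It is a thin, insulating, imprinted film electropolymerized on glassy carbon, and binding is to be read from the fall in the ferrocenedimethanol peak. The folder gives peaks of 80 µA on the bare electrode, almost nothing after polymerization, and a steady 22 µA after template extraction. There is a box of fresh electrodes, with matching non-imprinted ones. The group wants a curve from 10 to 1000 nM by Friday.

Do I need another probe? Trouble arises when extraction leaves a thin film so open that ferrocenedimethanol reacts almost as on bare carbon. Rebinding then barely changes its current, and ferricyanide would be the better bet on an anionic film. But my extracted film passes only 22 of 80 µA, roughly a quarter. It clearly still hinders this probe, so I will keep ferrocenedimethanol. I will read each fresh film before incubation (I₀) and after (I), plot (I₀ − I)/I₀ against log concentration, and run the non-imprinted electrodes alongside as usual.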